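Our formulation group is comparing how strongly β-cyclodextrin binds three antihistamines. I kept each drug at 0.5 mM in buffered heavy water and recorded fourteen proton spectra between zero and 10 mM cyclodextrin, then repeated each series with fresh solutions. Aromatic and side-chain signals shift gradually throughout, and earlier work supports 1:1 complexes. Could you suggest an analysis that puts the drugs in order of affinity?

Aim for one Kd per drug, fitted across its protons once you have checked that they tell a consistent story. These drugs lack equivalent probes, and choosing a convenient signal from each can scramble the order.

Begin by following all resolved, nonexchanging drug protons, and write down which parts of each drug you cannot see. Fit each curve alone. Since Kd may be near your drug concentration P, use δ = δ₀ + Δδmax·[S − √(S² − 4PL)]/(2P), where L is total cyclodextrin and S = P + L + Kd.

Look at how far each signal travels and whether it flattens. Wild constants often belong to signals that hardly move or hardly curve. A straight trace cannot separate affinity from shift amplitude, so it cannot be ranked. Before believing an outlier or an early plateau, examine pH, metal contamination and reference drift.

Repeat the fits a few hundred times, changing the initial guesses and deleting a random point, to find fragile ones. This understates the errors, so bootstrap the data for confidence intervals.

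Now make the main decision. If the estimates match apart from small or nearly linear shifts, fit all of that drug's curves simultaneously with a single Kd, giving each its own δ₀ and Δδmax. Report the per-proton spread beside it. A plain average would give the worst curve as much say as the best. If large, saturating shifts conflict, give each proton's apparent Kd. The warning signs are patterned residuals in the joint fit or intervals for log Kd differences that exclude zero.

Sample the bootstrap distributions roughly 10,000 times and tabulate the resulting ranks. Finally, withhold each proton in turn and rank again. Call one drug the tighter binder only if it stays ahead, and otherwise state which proton the order depends on.

Pooling has support for cyclodextrin–drug complexes with Kd around 0.1–1 mM, but check any consequential ranking independently, for example by calorimetry.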